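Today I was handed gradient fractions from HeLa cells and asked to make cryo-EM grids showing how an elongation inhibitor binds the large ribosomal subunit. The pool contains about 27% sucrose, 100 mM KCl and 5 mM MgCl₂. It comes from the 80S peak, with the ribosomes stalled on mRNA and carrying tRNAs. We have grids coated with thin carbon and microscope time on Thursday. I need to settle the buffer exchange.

Sucrose costs contrast, so I would normally wash it out. Is there a reason to keep it here? There would be if these were free subunits, which can aggregate or lose peripheral rRNA order without it, even on carbon and with a sharp core. For those, I would keep about 12% during concentration and about 1.2% on the grid.

However, although the drug binds the large subunit, my particles are assembled 80S ribosomes holding mRNA and tRNAs. The concern applies to isolated subunits, and complete ribosomes are routinely imaged without sucrose. The usual exchange is appropriate.

I will wash the pool by ultrafiltration into cold, sucrose-free HEPES buffer at pH 7.5 with DTT. I will maintain 100 mM KCl and 5 mM MgCl₂ to keep the subunits joined, and include the inhibitor throughout. After measuring the absorbance, I will dilute to our normal working concentration, apply the sample to glow-discharged carbon, blot and plunge. On Thursday I will screen for ice quality and particle spacing, then collect from the best grid.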